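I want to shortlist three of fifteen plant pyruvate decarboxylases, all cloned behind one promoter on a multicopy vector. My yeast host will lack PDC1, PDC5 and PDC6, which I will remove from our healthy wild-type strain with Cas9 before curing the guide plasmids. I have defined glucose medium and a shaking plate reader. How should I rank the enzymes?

Ranking by restored growth would rest all fifteen results on a single multiple-deletion strain. That can mislead when a strain has picked up unrelated damage over a long history of engineering, because its faults are then read as properties of the added genes. In an old decarboxylase-negative yeast, such damage can cap growth and make strong and weak enzymes tie, possibly because repeated marker recycling has rearranged its chromosomes.

Your host will have no such history. It comes straight from a healthy parent with only the necessary deletions, which is just how a capped host would be replaced.

Go ahead with ordinary complementation. Maintain the host on ethanol and glycerol, then grow the transformants in glucose beside the customary wild-type, PDC1 and empty-vector controls. Rank them by the exponential-phase slope of ln(OD) against time, and take the best three forward to product measurements.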